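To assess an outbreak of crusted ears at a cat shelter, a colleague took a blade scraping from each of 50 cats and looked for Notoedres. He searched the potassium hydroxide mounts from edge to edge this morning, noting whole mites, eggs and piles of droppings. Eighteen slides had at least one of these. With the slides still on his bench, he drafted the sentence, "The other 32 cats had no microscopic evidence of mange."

That sentence could clear cats whose slides do show mange. He has established only that three features went unrecorded, whereas a blade can leave nothing but mite pieces, and hatched eggs survive as broken shells.

He should consult reference images and reread all fifty today at 100×, adding two columns. One is for detached legs, mouthpart pieces and portions of body. The other is for shells split into a V, separate halves, slivers and scraps. Slivers and scraps deserve photographs and a second opinion, and droppings alone need two experienced readers to agree.

He should then divide the slides with any accepted feature by 50 and show that beside the original three-feature result. A third figure, omitting positives based only on slivers or scraps, will reveal how secure any gain is.

In people, up to roughly a third of positive scabies slides may depend on fragments. Support for that is slight and cats may differ, so only rereading will tell. Until then, 36% is a minimum, and even a fully negative slide cannot exclude infestation.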